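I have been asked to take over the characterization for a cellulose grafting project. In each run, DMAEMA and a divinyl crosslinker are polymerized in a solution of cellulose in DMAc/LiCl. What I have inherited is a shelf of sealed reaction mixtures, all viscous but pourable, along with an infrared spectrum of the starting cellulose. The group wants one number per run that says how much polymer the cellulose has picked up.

The natural first move is to tip each mixture into water, wash hard and take a spectrum. But with crosslinker present, even a liquid that pours can be full of PDMAEMA microgel. I would be sealing insoluble particles inside the cellulose, where they could supply most of my apparent grafting.

At around 30 µm they are coarse enough to spin out, provided the cellulose is still dissolved. So I will look at a drop under dark field, dilute fivefold with DMAc/LiCl, spin for ten minutes near 1,450 × g and put the supernatant through a 10–16 µm frit. Only then does it go into water. After five days of soaking, with fresh water every other day, I will dry it under vacuum and divide the ester intensity at 1724 cm⁻¹ by the glycosidic intensity at 897 cm⁻¹.

An unseparated aliquot, washed alike, will tell me how much this mattered. If the washed pellet shows cellulose, my filtrate may be unrepresentative. I will call the number a relative index, since fine gel or trapped chains could survive.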